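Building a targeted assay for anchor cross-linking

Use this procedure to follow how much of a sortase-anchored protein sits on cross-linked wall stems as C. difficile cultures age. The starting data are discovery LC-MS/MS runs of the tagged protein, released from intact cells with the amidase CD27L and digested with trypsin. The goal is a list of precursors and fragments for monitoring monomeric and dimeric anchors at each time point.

The usual approach is to calculate targets from the enzyme's annotation, starting every stem at L-Ala, but this preparation can yield stems that start at D-Glu. Such targets are 71.037 Da too heavy per stem, so the assay could miss dimers and understate cross-linking. Even a perfect match can mislead, because a trimmed tetrapeptide has the formula of an untrimmed tripeptide.

1. List stems with and without L-Ala, including dimers with either or both stems trimmed. A targeted assay records only what you request.

2. End the protein's peptide at the sorting-motif threonine, where sortase attaches it. Add 71.0371 Da per Ala, 129.0426 per Glu, 172.0848 per meso-diaminopimelate (mDAP) and 57.0215 per Gly.

3. Search the likeliest additions first. Expect mainly 372.164 Da, for positions 2–4 ending in D-Ala. Also seek 301.127 Da for positions 2–3, 358.149 Da for positions 2–4 ending in Gly, and 673.292 Da for a dimer of the first two forms.

4. Establish residue order before choosing transitions, since everything downstream depends on it. Loss of 129.043 Da with Ala retained, leaving y ions shifted by 243.122 Da, puts Glu first. Loss of 89.048 Da puts Ala at a C terminus. An untrimmed tripeptide should lose 71.037 and 200.080 Da instead. Require several concordant ions that the protein's residues cannot explain.

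5. Check linkages so that targets are labelled correctly. Threonine-containing y ions carrying 172.085 Da show attachment through mDAP. Loss of the dimer's only Ala from a C terminus supports a 3→3 cross-link.

6. Compare related species, which may coelute. Alanine-free stems corroborate trimming, while a readily shed extra 18 Da may be a water adduct.

7. Record what remains uncertain. Without fragments, provisionally assign the 372.164 Da stem with D-Glu first and D-Ala last. Stereochemistry is always inferred.

The evidence for trimming is narrow, so verify it for your protein and strain. Digesting purified, enzyme-free walls would test whether CD27L or cellular enzymes are responsible.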